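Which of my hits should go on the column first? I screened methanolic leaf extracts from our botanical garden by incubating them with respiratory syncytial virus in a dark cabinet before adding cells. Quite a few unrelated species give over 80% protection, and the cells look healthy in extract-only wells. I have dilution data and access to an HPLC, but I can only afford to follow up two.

Choose the two whose protection most exceeds what their pheophorbide A content predicts. Traces of this widespread chlorophyll breakdown product can inactivate enveloped viruses even with dark incubation, so raw rankings may just reward pigment. Quantify it against a standard at 650 nm on your HPLC, and titrate the pure compound in your own assay, an essential check because labs get mixed results. Calculate excess = observed protection − pure-pigment protection at (extract dose × pigment mass fraction). Use non-toxic doses with predictions well below saturation, and trust only excess beyond measurement and prediction error.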